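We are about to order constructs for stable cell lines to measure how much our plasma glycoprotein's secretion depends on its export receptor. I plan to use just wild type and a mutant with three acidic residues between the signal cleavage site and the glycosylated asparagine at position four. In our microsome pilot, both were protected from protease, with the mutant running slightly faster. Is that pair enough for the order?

Add versions of both with that asparagine changed to glutamine. Your acidic substitution may prevent glycosylation despite normal cleavage, while a working motif can allow it, so your pair could differ in two ways.

Compare all four protected products on a long gel. Glycan loss puts the mutant alongside both glutamine versions, 2–3 kDa below wild type, and Endo H will not shift it. Outcomes vary among labs, mutants and systems, so recheck in your cells with PNGase F.

If the glycan is absent, verify that the glutamine-only protein binds and is secreted, then compare secretion between the two glutamine versions.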